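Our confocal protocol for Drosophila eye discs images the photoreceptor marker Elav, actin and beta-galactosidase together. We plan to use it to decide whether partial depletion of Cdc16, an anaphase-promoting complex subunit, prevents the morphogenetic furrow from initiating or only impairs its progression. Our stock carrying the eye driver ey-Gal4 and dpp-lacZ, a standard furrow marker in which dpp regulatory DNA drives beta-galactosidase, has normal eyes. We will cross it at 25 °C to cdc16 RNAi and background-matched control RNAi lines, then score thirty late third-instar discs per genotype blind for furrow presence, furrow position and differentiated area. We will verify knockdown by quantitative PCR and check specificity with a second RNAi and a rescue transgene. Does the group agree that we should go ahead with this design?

Telling failed initiation from impaired progression depends on how severe the phenotype is, so I need to know what besides Cdc16 could set that severity. Is the driver early enough? Yes, ey-Gal4 acts well before the furrow starts. Could a delayed or stalled furrow be mistaken for one that never began? A furrow that started should leave Elav-positive cells at the posterior margin, and thirty late discs scored blind should show that distribution. Off-target silencing is well covered by the second RNAi and rescue.

Does the marker only report, though? The name dpp-lacZ covers both separate transgenes carrying a dpp enhancer and enhancer traps inserted in dpp itself, and the description doesn't say which this is. An insertion at the locus can reduce that copy's output. The stock has normal eyes, but that only tells me that enough Dpp remains in otherwise healthy tissue.

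Would it still be enough after knockdown? Initiation requires Dpp at the posterior margin to overcome Wingless, after which Dpp and Hedgehog reinforce the advancing front. Depleting Cdc16 is likely to impair growth, and a smaller disc leaves the posterior margin closer to anterior Wingless. Near that threshold, a normally harmless shortfall in Dpp could turn a slow furrow into an absent one, which is exactly the distinction being tested.

Would the controls expose this? Control RNAi discs would carry the reporter and look normal. The second RNAi would reproduce the interaction, rescue would reverse it, and quantitative PCR would confirm depletion. Every check could pass while the initiation failure belonged to the combination of knockdown and reporter.

I would therefore make one addition before going ahead: cross the same RNAi lines to a matched ey-Gal4 stock lacking dpp-lacZ, and base the conclusion on those discs, scored with actin and Elav. I can't say the reporter will worsen the phenotype, but the risk is credible, and I am confident the present design would miss it.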